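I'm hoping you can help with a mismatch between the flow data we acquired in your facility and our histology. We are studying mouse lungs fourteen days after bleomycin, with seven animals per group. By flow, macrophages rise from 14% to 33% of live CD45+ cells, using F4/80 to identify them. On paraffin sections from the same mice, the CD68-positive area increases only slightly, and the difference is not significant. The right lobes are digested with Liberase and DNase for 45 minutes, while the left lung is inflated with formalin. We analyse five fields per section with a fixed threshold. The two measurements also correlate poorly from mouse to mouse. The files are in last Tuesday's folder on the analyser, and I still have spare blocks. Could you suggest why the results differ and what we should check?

My best bet is that F4/80 is counting more than macrophages, although I haven't seen your files. Eosinophils and monocytes also express it, and both can increase after bleomycin. If your panel allows, gate macrophages as CD64+ MerTK+ after excluding Ly6G+ cells, then separate Siglec-F-high resident cells from CD11b-high recruited ones. Otherwise, backgate to look for eosinophils, which have high side scatter and are Siglec-F+ and CD11c-low.

The assays also measure different things. A share of CD45+ cells depends on the other leukocytes and on what the digest releases, while stained area depends on cell size and inflation. Calculate macrophages per right lung if you have total counts, and add counting beads next time.

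Sampling probably explains much of the poor correlation, since bleomycin injury is patchy and differs between lungs. Cut three well-spaced levels from your spare blocks, stain them together and scan whole sections. Count CD68+ cells per square millimetre of tissue in QuPath, blinded, reporting lesions and spared regions separately. Check the threshold overlay too, as it may miss small, dim recruited macrophages.

Regate first, because it costs nothing. If the rise shrinks, gating was responsible. If it holds and whole sections agree, the five fields were the problem. If they still disagree, use the same lobe for both methods across animals in your next cohort.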